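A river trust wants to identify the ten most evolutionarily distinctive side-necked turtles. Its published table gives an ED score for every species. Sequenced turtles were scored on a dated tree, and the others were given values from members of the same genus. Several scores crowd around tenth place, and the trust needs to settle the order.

ED sums L/n from root to tip, with L the branch length and n its descendant species. An unsequenced turtle has no path to sum. Copying its genus mean credits it with history that relatives keep undiluted, tending to overshoot. Dividing their existing total adds no new branch, tending to undershoot. Tree-derived scores retain measured paths and can hold up.

Therefore supply the missing paths: sample complete dated trees with absent turtles constrained to their genera, and rank median ED. Evidence for these biases is mixed, so plot published against recalculated values by score type.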